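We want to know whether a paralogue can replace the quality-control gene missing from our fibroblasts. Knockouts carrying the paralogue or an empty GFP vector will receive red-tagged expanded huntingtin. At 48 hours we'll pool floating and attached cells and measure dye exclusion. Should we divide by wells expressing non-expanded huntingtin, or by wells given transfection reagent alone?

Losing detached dead cells would be most people's concern, but your pooling covers that. Mine is that one of your references could be biologically active, and whatever activity it shares with the test gets divided away. Immunologists see this when a nominally inactive DNA strand, at high doses, dampens cytokine release and makes a real blocker look feeble.

In cells with impaired proteostasis, non-expanded huntingtin can kill as readily as the expanded form. Your empty-vector line could then score near one, just like a protected line, and you would dismiss a paralogue that works.

Choose reagent alone. For each line, plate reagent-only, tag-only, non-expanded and expanded wells, and divide all three constructs by that line's reagent-only viability. Don't exempt the tag, which can turn toxic in knockouts carrying a GFP vector. Inspect those normalised controls first, and only then compare expanded with non-expanded to ask whether any toxicity is specific to the expansion.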